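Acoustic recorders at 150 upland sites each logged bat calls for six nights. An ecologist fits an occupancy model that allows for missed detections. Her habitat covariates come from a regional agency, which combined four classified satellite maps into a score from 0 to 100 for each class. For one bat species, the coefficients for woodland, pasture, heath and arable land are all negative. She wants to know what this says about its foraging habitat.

**1. Do the coefficients show that the bat forages along boundaries?**

They do not establish that. Merged scores express both cover and agreement between maps. A site given four different labels gets four modest scores, even if its vegetation is uniform. Bats using such sites appear to avoid each class. Allowing for missed detections does nothing to correct the covariates.

**2. How can she check whether occupancy follows map uncertainty?**

She should assign every pixel its highest land class score, ignoring open water and including classes absent from her model. She then maps this beside predicted occupancy and compares sites where the bat was detected with the full set of recorder sites. No recognised cutoff exists. If likely occupied sites fall toward the low end, she should suspend her habitat conclusions.

**3. What would distinguish real boundaries from mapping problems?**

She needs independent evidence, such as hedges and woodland margins measured on foot or from detailed aerial photographs. A heterogeneity index derived from the agency's scores would rise with either explanation.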